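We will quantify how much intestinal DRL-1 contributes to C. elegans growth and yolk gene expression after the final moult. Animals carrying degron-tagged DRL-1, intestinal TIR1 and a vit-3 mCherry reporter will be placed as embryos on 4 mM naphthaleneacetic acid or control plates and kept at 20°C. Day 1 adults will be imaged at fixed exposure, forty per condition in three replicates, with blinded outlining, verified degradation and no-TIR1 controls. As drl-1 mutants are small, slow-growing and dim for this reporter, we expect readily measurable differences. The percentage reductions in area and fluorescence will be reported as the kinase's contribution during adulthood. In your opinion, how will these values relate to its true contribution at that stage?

If I imagine these percentages turning out wrong despite clean controls, where would the error have entered? Verified degradation tells me the protein was lost, and the no-TIR1 animals tell me whether naphthaleneacetic acid alone affects size or fluorescence. Neither tells me when the loss did its damage.

Working backwards, I reach the transfer of embryos onto auxin. Intestinal DRL-1 will be depleted from about hatching, through all four larval stages, whereas the claim concerns only the period after the final moult. Could that larval contribution be negligible? It would have to be for the numbers to stand, which would mean that treated animals reached the moult at normal size with a normal intestine. The small, slow-growing mutants make that very unlikely. Much of a day 1 adult's area was acquired as a larva, so I could see a large deficit even if DRL-1 did nothing in adults.

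The reporter is somewhat different, since vit-3 is expressed mainly in adults. Even so, a dim signal could reflect a poorly developed intestine or a failure to initiate the yolk programme around the moult. Imaging by clock time would add to this, because delayed animals would have had fewer adult hours to accumulate mCherry. Stage matching would remove that delay, but not the larval history.

I therefore expect the reductions to overstate the adult contribution, probably substantially for area and by a less predictable amount for fluorescence. I would report them as the effects of intestinal depletion from hatching onwards. To measure the adult contribution, I would raise animals without auxin, split them between auxin and control plates at the final moult, and confirm degradation within the first few hours. I would then compare area and fluorescence gained from that baseline over 24 to 48 hours, adding vit-3 mRNA measurements because existing mCherry persists.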